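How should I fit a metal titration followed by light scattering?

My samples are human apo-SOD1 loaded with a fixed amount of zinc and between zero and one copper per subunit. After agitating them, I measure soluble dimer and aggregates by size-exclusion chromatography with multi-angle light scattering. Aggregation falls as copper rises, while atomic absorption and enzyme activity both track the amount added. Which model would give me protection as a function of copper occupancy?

Best answer: Hold off on fitting. Copper catalyzes cysteine oxidation, so your series could also be a titration of irreversible damage. Neither atomic absorption nor activity would reveal that, and light scattering cannot resolve a few added oxygens.

Label every titration point, the apo stock and some never-stripped protein. Use 3 mM freshly dissolved 5 kDa maleimide-PEG with 0.5 mg/ml protein in 1% SDS at pH 7 for three hours at 37 °C. Each reactive cysteine adds an upward step on SDS-PAGE. If steps disappear as copper rises, check intact masses for gains of 32 or 48 Da, and see whether reduction and desalting recover labeling.

Next, agitate your highest-copper sample under conditions that aggregate the never-stripped protein. Also remove the metals from a portion and check whether aggregation comes back.

Fit against occupancy only if the thiols are retained and the inhibition reverses. If either test fails, report never-stripped versus apo-protein with their measured metal contents. Lost thiols would not prove that oxidation blocks aggregation, since bound copper rises along the same series.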